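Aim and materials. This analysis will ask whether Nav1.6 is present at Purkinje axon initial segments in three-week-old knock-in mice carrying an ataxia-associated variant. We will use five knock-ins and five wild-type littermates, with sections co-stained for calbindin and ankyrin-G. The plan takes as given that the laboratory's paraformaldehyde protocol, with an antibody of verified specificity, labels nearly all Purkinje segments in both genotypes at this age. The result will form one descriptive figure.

Choice of protocol. We will use the existing stain. Additional fixatives and antibodies are needed when a mutant appears to have fewer positive segments, because such a shortfall can disappear with another preparation. Here, labeling is specific and almost complete in both genotypes. There is no shortfall to explain, and greater sensitivity would not change the answer to a question about presence.

1. Process littermates together, using matched cerebellar lobules and the same antibody solutions. Include a section without the Nav1.6 primary antibody to establish background.

2. Have a colleague code the slides, and keep genotypes concealed until scoring is finished.

3. Choose fields using calbindin and ankyrin-G only, so that Nav1.6 brightness cannot influence sampling. Acquire confocal stacks at fixed settings that avoid saturation.

4. Identify each Purkinje segment as an ankyrin-G-positive stretch on a calbindin-positive axon leaving a Purkinje soma. Exclude segments cut off at the section surface before viewing the Nav1.6 channel.

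5. Call a segment positive when its Nav1.6 signal exceeds local background by a criterion fixed in advance. Apply the same criterion to every slide.

6. For each mouse, divide positive segments by all eligible segments. Plot the five values for each genotype with their mean and range, and list the number of segments scored. The mouse is the unit of replication.

7. Select representative images from both genotypes and display them with identical contrast settings.

Scope of the conclusion. The figure will address whether the channel is there. A positive call does not measure how much channel a segment holds or how much current it passes, so the legend will make no claim of normal abundance or function. Neither is required for this aim.

We will proceed with paraformaldehyde and the current antibody, and report the per-mouse fractions as evidence that Nav1.6 is present at knock-in Purkinje initial segments.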